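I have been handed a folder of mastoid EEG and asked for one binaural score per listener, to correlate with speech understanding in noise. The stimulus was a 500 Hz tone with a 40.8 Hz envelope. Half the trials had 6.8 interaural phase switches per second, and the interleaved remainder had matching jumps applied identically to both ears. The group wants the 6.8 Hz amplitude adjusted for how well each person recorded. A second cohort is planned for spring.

The usual adjustment would divide by the 40.8 Hz amplitude from the same trials, but that denominator may contain part of my numerator. Six times 6.8 is 40.8, so a harmonic of the binaural response sits there.

With envelope amplitude A, harmonic amplitude H and relative phase φ, I measure sqrt(A² + H² + 2AH cos φ), or roughly A + H cos φ for small H. I might have expected suppression, as after a single phase change, but periodic switching at these settings tends to raise the peak a little. Dividing could shrink my best listeners' scores.

I will average complex spectra over epochs of whole switching cycles, then compare peaks at 34 and 47.6 Hz with the between-condition difference at 40.8 Hz. Similar sizes would make overlap plausible, though unproven. I cannot subtract those magnitudes, because phase matters. Instead, I will take envelope amplitude from the diotic trials and use nonharmonic noise as my quality covariate.

For spring, I will request 81.6 Hz modulation. The harmonics have faded by then, making the envelope response a safer check across conditions.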